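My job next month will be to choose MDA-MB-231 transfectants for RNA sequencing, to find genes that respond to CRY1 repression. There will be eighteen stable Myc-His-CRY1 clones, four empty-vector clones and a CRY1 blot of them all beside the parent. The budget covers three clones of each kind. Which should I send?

I need clones in which CRY1 acts, and the darkest lanes could miss them. In these cells, total CRY1 protein can sit below the parent's even when its mRNA is up more than tenfold and targets are repressed.

I'll start by trying every clone with the slower, tagged band, faint ones included. I'll measure DBP mRNA in repeat cultures beside all four identically grown vector clones, since one low reading might be a clonal quirk. The three independent clones with the most repeatable drop against those controls will go for sequencing.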